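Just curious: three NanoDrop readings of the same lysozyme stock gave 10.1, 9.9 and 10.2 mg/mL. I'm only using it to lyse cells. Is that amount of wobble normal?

Yes, that's completely normal. Your readings average about 10.1 mg/mL and all fall within 2% of that, which is about what you'd expect from a NanoDrop. Small differences between drops, a little evaporation and ordinary instrument noise easily account for it.

Call it 10 mg/mL and carry on. Lysozyme is typically used at 0.2 to 1 mg/mL for E. coli, so even a much larger error would make no noticeable difference to your lysis.

If you ever need the true concentration, check that the lysozyme setting is selected. A 1 mg/mL solution has an A280 of about 2.6, so the generic setting of 1 Abs = 1 mg/mL overestimates it by that factor. If you made the stock by weighing out 10 mg/mL, your readings already agree nicely.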